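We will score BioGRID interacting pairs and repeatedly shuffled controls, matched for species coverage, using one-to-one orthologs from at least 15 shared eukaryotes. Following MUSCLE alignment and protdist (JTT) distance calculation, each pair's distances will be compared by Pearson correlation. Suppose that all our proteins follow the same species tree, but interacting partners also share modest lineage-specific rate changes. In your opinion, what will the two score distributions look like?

Both distributions should sit at high positive correlations, because every protein inherits the same pattern of close and distant species. Shared rate changes should nudge the interacting pairs a little higher.

Could the choice of JTT create or erase that shift? It would have to distort distances differently in the two groups, or scramble them badly. Here, it is applied to both, shuffling reuses the same proteins, and other standard models mostly rescale distances smoothly, which changes Pearson correlations little unless sequences are near saturation.

The expectation therefore holds. You should see two heavily overlapping distributions, bunched towards 1 with tails towards lower values, and a modestly higher median for interacting pairs.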